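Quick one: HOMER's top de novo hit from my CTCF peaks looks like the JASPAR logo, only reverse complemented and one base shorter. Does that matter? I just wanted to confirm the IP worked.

No, that doesn't matter, and it's good evidence that your IP worked. Motif orientation is arbitrary because HOMER searches both strands, and weakly informative edge positions often get dropped.

For extra reassurance, two checks take only a few minutes:

1. Look at the target and background percentages in the HOMER report. A good CTCF experiment typically has the motif in half or more of the peaks, far above background, and more often in the strongest ones.
2. Run annotatePeaks.pl with your motif file and the options -size 400 -hist 10. You should see a sharp concentration of sites at the peak centres.

If those look right, carry on with your analysis.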